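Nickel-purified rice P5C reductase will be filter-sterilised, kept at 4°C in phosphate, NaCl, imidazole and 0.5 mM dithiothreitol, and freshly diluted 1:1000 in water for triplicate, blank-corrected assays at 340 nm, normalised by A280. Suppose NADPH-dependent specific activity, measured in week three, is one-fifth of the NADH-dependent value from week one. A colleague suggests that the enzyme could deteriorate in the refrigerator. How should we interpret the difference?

Two things changed between these measurements, the cofactor and the age of the stock, so let's ask how much each could contribute. For storage to explain everything, we would need to lose 80% of the activity in about two weeks, a half-life of roughly six days.

Could this buffer do that? Filtration removes microbes, nickel purification removes most proteases, and cold, salted phosphate is a mild environment. The dithiothreitol will gradually oxidise, faster if nickel has leached from the column, but this enzyme transfers hydride directly from the nucleotide and does not rely on a catalytic thiol. P5C reductases also form tightly interlocked oligomers. Some loss is possible, but a fivefold loss in a stock that stays clear would be surprising.

Then we have the normalisation. Oxidised dithiothreitol absorbs at 280 nm, adding roughly 0.1 to 0.15 if all of it turns over, and imidazole can contribute background too. To inflate the protein estimate fivefold, that drift would have to be four times the protein's own absorbance. This is unlikely for a stock concentrated enough to need a thousandfold dilution.

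Dilution in water could cost some activity through adsorption or dissociation, but we do it freshly on both dates, so the loss should be similar. It also reduces carried-over salt, phosphate and imidazole to levels unlikely to favour either cofactor. Meanwhile, NADH and NADPH absorb essentially equally at 340 nm, and plant P5C reductases commonly turn over faster with NADH while binding NADPH more tightly.

The likeliest reading is therefore a real cofactor difference, with NADPH supporting roughly one-fifth of the NADH rate under these conditions. The dates alone cannot exclude some decay, so we should run both cofactors from one dilution on the same day, expecting NADH to remain near its week-one value. The faster rate would not establish that NADH is the preferred cofactor in the plant.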